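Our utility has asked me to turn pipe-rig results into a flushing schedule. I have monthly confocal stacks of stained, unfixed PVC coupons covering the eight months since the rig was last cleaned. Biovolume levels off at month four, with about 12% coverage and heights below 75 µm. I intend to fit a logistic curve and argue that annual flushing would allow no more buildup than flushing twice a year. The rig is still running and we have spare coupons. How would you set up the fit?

Hold off on fitting until you have checked the plateau against side views of the clusters and cell measurements from the same coupons. Even at your coverage and heights, clusters can stain as empty shells. Your fitted ceiling could then reflect a staining limit while cells increase severalfold.

Reslice each month's largest clusters in XZ and YZ. Where cores are dark, label biovolume a lower bound and also report it with outlines filled slice by slice. Filling may count real cavities, so it needs validation.

Next, run coupons through twelve months, since that is the interval you propose. Set staining on your oldest biofilm, increasing it until interiors stop brightening, and check sterile blanks. Image half of each coupon. Sonicate the remainder for about three minutes in filtered, dechlorinated water, then scrape, rinse, and pool. Measure total and intact cells and intracellular ATP, converting each as concentration × pooled volume ÷ sampled area.

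If those keep rising while hollow clusters give flat biovolume, model the counts and ATP. Do not rescale the old curve, because cells and matrix need not change together.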